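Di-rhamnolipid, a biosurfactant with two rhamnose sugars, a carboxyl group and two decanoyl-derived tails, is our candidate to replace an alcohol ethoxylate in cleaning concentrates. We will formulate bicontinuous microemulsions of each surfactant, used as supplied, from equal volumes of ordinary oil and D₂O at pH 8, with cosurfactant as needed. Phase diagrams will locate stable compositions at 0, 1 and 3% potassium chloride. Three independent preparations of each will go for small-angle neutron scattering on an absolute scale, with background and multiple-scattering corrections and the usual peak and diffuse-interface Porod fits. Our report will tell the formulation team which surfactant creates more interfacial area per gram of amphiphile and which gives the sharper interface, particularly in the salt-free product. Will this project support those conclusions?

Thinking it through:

At pH 8 the rhamnolipid's carboxyl group is almost fully ionised, so this compares an anionic surfactant with a nonionic one. D₂O shifts the acidity slightly, but with a pKa near 5.5 that hardly matters. The surfactant also brings counterions, so zero added KCl is not zero ionic strength, although the same would be true of the product.

Cosurfactant occupies interface too, and the two systems will probably need different amounts. If its mass is included in the grams of amphiphile, the comparison remains useful, provided it is understood as one between formulations.

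The harder question is whether the high-angle scattering comes only from the oil–water boundary. A charged head with two sugars makes the rhamnolipid very hydrophilic, especially without salt to screen repulsion. Some could therefore remain as micelles inside the water domains, even in a clear, stable phase. Hydrogen-rich micelles in D₂O scatter strongly, and a radius near 2 nm puts their signal around 0.5 to 2 inverse nanometres, just where the Porod fit extracts area and diffuseness. Their surface could be counted as useful interface, while their falloff distorts the fitted width. Background and multiple-scattering corrections would not remove this, and added salt could shrink it, mimicking a real interfacial trend.

The headgroups also contribute contrast. Rhamnose exchanges its hydroxyl protons for deuterium and is heavily hydrated, placing it between oil and D₂O in scattering length density. Ethoxylate heads give a different profile. A fitted width thus mixes headgroup composition with actual roughness, and since width and area are fitted together, error in one leaks into the other.

As designed, I doubt the project can securely support either ranking, least of all without salt, although I am unsure how large the micellar contribution will be. I would add matching samples with deuterated oil to highlight the amphiphile, and fit both contrasts together on an absolute scale, allowing for a headgroup layer and micelles, before telling the formulation team which surfactant wins.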